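Embryologists injecting Smad6 into sea urchin eggs would naturally expect to silence just BMP, the signal it is known to inhibit. Slightly above the selective dose, it also suppresses responses to Nodal, probably because the pathways use related machinery. The embryo's pattern then changes more than BMP loss can explain.

Pharmacologists face a similar problem with TPEN, which is used to remove zinc but captures copper as well. A process that needs copper can therefore be labelled zinc-dependent. Each reagent disturbs two contributors to an outcome, and the familiar one receives all the credit.

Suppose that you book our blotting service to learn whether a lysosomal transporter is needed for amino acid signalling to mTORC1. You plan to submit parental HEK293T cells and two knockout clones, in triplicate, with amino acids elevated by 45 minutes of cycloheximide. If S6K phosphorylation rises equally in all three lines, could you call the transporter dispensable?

We would first ask what else your stimulus does, because a response can survive the loss of one route if the treatment opens another. Amino acid buildup corresponds to the intended loss of BMP signalling or zinc, and the decay of unreplaced proteins to the effects on Nodal or copper. That decay might activate mTORC1 without your transporter, leading you to discard a real component. Unlike Smad6, cycloheximide is unlikely to become selective at a lower dose, since both effects follow from the same block.

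Specifically, cycloheximide depletes NPRL2, a subunit of the mTORC1 restraint GATOR1, so activation cannot be credited solely to amino acids. Its half-life of roughly 15 minutes applies to overexpressed, tagged protein, and a causal role remains unproven.

Please prepare each line by add-back instead. Remove amino acids for 50 minutes, using dialyzed serum, then restore normal concentrations, including glutamine, for 10 minutes. Keep serum and glucose unchanged, and send us a mock-treated starved lysate for every line.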